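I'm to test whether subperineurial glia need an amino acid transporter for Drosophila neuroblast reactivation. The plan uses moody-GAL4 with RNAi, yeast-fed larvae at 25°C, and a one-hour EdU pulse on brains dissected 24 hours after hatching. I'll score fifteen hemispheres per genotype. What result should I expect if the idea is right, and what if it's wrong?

Only the driver's name ties this experiment to one cell type. Markers tend to be shared beyond the cells they were named for, which then collect all the credit. In macaque cortex, the "pyramidal neuron" antibody SMI-32 also stains some probable interneurons, so their receptors can look pyramidal.

My extra cells are neuropil glia: at this age moody-GAL4 labels almost half of them, besides most subperineurial glia. I'd expect fewer EdU-positive neuroblasts if we're right, but could see exactly that if we're wrong and neuropil glia need the transporter.

So I'll rear a histone-RFP cross alongside, stain for Repo, type the nuclei by position and shape, and count the labelled ones throughout each hemisphere. Any conclusion will name both populations unless the defect remains with neuropil expression blocked by GAL80.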